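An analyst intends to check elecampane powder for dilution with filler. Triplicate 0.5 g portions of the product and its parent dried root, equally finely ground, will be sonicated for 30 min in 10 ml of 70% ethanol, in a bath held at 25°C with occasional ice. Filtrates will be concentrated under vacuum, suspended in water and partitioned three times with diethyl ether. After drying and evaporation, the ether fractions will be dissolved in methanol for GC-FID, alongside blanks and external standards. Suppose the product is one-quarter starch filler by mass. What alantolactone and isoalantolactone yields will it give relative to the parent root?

Each 0.5 g portion of product contains 0.375 g of root and 0.125 g of starch, so it starts with three-quarters as much of each lactone as the parent sample. That ratio will survive unless some step recovers a different fraction from the two materials.

The first place to lose lactone is the root itself, since a cool bath might leave extraction incomplete, while warming might conceivably degrade it. However, both compounds dissolve readily in 70% ethanol, fine grinding keeps diffusion paths short, and neither should decompose appreciably in 30 minutes near 25°C. A drift of a few degrees would probably alter recovery only slightly, and similarly for both samples. Hiding the dilution would require recovery from the product to be a third higher than from the parent, far beyond that effect.

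At filtration, the starch could retain some lactone. Yet it does not gelatinise in 70% ethanol at this temperature, and the solvent competes strongly against adsorption or inclusion in amylose. It should remain on the filter as granules, with both cakes holding similar small volumes of extract.

After concentration, the lactones may separate from the water as an oil or film, but ether redissolves them, and three partitions leave little behind with the sugars. Drying and evaporation can cause small losses, which should be proportionally similar in both samples. The remainder dissolves in methanol and gives a linear FID response within the calibrated range.

The product should therefore give about 75% of the parent root's yield of both alantolactone and isoalantolactone per gram of powder, with their ratio to each other unchanged. For every 10 mg/g measured in the parent, expect about 7.5 mg/g in the product.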